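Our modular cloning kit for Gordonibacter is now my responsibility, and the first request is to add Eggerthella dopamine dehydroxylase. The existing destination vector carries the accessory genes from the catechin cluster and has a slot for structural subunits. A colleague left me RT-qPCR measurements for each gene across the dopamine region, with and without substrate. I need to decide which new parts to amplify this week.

Swapping subunits would be quickest, but the catechin accessory set does not support the dopamine enzyme. I need an empty backbone and the full dopamine cluster. I will use the RT-qPCR to include every induced neighbor, making sure I cover dadhA–I, dadR and dadS. Choosing parts by name would lose the helicase-domain gene dadhD and the hypothetical gene dadhE, which are as necessary as dadhF–H. Only after LC–MS/MS shows m-tyramine will I try making the module smaller, removing one gene per round.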